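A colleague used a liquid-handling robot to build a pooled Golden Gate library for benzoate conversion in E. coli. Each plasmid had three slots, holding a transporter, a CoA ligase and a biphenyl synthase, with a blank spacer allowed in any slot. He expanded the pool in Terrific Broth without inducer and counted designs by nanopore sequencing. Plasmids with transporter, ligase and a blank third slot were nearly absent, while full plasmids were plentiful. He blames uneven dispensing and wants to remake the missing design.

Read counts from a propagated library reflect which cells survived and grew as well as which molecules were assembled. That holds without inducer too, because promoters leak and yeast extract supplies traces of benzoate derivatives.

The missing design is the one that imports and activates benzoate with nothing downstream. E. coli cannot metabolize benzoyl-CoA, so its small CoA pool probably becomes trapped. Biphenyl synthase releases CoA, and even a sluggish enzyme could keep pace with so little substrate. This would explain why the longest plasmids persist. Remaking the short design would expose it to the same selection.

He should proceed in this order.

1. Group reads by complete design. If each part, including the third-slot spacer, is common in other combinations, poor dispensing is an unlikely cause.
2. Flag all designs and assembly intermediates that combine uptake and activation without CoA release, treating the broth as a possible substrate source.
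3. Give those designs a consumer on the same plasmid, in the same reaction or an earlier one. His synthase is the natural choice, since it is the next pathway enzyme and the host supplies malonyl-CoA. He should drop the blank version instead of sequencing more deeply for it.
4. Isolate and sequence the clones he means to use, and assay thioester formation. Rare survivors lacking the synthase deserve particular suspicion, since an inactive ligase or transporter could explain their survival.
5. Test uptake with growth curves across benzoate concentrations, induced and uninduced, against a transporter-free control. Added inhibition supports uptake, and its presence before induction indicates leak.

CoA trapping is an inference, and the support for rescue is qualitative, so it predicts no particular read frequency. He can test the idea by recovering one assembly in both defined and rich media. Neither defined medium nor tighter repression is yet an established fix.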